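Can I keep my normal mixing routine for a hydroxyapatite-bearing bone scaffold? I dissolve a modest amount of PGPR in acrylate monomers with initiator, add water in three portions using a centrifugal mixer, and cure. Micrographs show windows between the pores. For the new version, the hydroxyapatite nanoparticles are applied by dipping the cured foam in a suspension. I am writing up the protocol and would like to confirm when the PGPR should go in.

Yes, dissolve it in the monomers at the start and keep your mixer. Delaying diluted surfactant until just before the last water, and switching to shaking, is meant for emulsions that particles help stabilize. There, early surfactant can interfere with particle anchoring and late surfactant can leave pores closed, though findings are mixed and need checking in each system. Your hydroxyapatite arrives after curing, so PGPR has no particles to disturb during emulsification. Proceed as usual, and image a dipped sample to confirm that the coating leaves the windows clear.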